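A cell biologist would naturally assume that stopping lysosomal digestion with bafilomycin makes doomed proteins pile up in lysosomes. I read that some collect in the Golgi instead, probably because it needs the same proton pump to dispatch them. The lysosomal route then looks too small.

Vascular physiologists risk the opposite mistake. They silence sensory nerves with capsaicin, but the released peptide also suppresses a dilator, nitric oxide, from the vessel lining, so the nerves look too important. Either way, the intervention spills into an adjoining process that shapes the measurement.

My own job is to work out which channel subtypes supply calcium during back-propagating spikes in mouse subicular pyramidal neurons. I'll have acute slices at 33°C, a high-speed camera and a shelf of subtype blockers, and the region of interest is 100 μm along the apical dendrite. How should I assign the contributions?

Blocking one channel could spill over too, because all of them answer to a shared voltage. A diminished spike would mislead me as capsaicin does, adding other channels' losses to my target's. A prolonged spike would hide my target, as bafilomycin hides delivery.

Both are possible in proximal dendrites of mouse layer-5 cells. ML218 plus NNC 55-0396 can lower the spike, so losing a third of the calcium doesn't establish substantial T-type entry. N-type block can widen it through lost BK potassium channel activation and increase calcium. Other groups' findings are mixed, and for subiculum I can only suspect it.

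I'll therefore pair every blocker with 20 kHz voltage imaging at that same spot. Shrinkage means trying an unrelated blocker. Early widening or extra calcium means repeating with BK already blocked by 1 μM iberiotoxin. I'll accept plain subtraction only where block is selective and the local spike holds steady.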